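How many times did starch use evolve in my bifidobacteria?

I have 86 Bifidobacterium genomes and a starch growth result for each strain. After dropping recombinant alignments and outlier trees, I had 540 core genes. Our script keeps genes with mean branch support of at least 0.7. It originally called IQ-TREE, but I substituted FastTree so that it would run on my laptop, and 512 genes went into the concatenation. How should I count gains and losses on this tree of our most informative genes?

Best answer: Revisit the gene selection first, because your counts depend on the tree. FastTree's SH-like supports run much higher than IQ-TREE's SH-aLRT supports, even on a common scale. Your substitution probably left the filter doing very little, so those 512 genes cannot yet be called your most informative.

Borrow a server and run this on all 540 alignments, one per core:

`iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`

For each gene, average the internal branch supports, zeros included, and divide by 100. Now apply 0.7, and do not be surprised if roughly half the genes go. Concatenate the rest and analyze them in IQ-TREE with model selection and several independent searches. Do the same with all 540.

Then reconstruct starch use on both rooted trees, for example by stochastic character mapping. If the counts agree, your conclusion is robust to this selection. If they differ, present both, since filtering by support is not guaranteed to give a truer tree. State the program, models, cutoff and fraction kept.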